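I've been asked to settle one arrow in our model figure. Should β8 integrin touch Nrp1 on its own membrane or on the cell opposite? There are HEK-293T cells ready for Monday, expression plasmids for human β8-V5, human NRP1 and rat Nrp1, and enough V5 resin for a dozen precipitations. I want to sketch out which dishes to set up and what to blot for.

Most people would mix β8-only cells with NRP1-only cells, compare them with a co-transfection, and draw a same-cell arrow if only the co-transfection worked. That could mislead me, because these overexpressing cells bring down detectable neighbouring NRP1 only when they also carry Nrp1 themselves. Nobody should read an effect size into that, since it rests on unmeasured bands for one pair.

I'll keep that mix and add β8-plus-rat-Nrp1 cells with human-NRP1 neighbours. They get trypsinized and combined at 24 hours, then 48 hours together. I'll first confirm that my human-specific antibody ignores rat Nrp1 lysate, and I'll express every band relative to precipitated V5.

Two more tubes are essential. The doubly transfected cells with empty-vector neighbours will show whether I'm detecting something else, and separately lysed populations, pooled, will show whether complexes form after lysis.

If either rivals the co-culture, or both co-cultures are blank, I won't draw a trans arrow. If only the added co-culture is positive, I'll draw one, captioned as dependent on Nrp1 in the integrin cell, with protein or plasmid transfer not excluded.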